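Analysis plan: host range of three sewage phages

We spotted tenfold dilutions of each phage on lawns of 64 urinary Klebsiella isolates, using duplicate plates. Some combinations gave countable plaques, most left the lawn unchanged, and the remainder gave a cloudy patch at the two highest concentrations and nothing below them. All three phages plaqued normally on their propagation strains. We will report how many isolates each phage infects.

Pairs giving only cloudy patches will remain undetermined until tested in broth, because phages can multiply without forming plaques. Scoring them negative could miss hosts, while scoring them positive would count non-productive effects. We will infect exponential cultures at 0.1 phage per cell, shake for 24 hours at 37 °C, and titrate cell-free starting and final samples on the propagation strain. Controls will be phage alone, isolate alone, and phage with its propagation strain. Where log10(final/starting titre) shows a rise exceeding titration error and phage-alone change in two independent duplicate experiments, we will report a host identified in broth.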